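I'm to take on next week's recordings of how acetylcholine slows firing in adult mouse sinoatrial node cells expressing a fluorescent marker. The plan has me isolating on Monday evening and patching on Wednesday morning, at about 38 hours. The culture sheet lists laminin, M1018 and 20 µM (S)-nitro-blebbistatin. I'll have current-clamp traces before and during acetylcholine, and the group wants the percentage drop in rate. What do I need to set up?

My first thought is whether the cells will still be in shape on Wednesday. Adult mouse sinoatrial cells in M1018 shorten and round up by 40 hours with no drug or with 10 mM butanedione monoxime (BDM). Labs disagree about BDM, so if it were on the sheet I'd compare drugs on our own cells. But the sheet specifies 20 µM (S)-nitro-blebbistatin, which keeps length and spindle shape in this species and medium over this period. I can follow it as written.

Before Monday, I'll coat coverslips with laminin. The plating medium is M1018 at 10.7 g/L with 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine, 10% fetal bovine serum and 20 µM (S)-nitro-blebbistatin. I'll make a second batch without serum.

On Monday, I'll plate the cells and give them four hours at 37°C in 5% CO2. Then I'll change to the serum-free batch, which has the same amount of drug. The marker goes in by our usual procedure.

On Wednesday, I'll move one coverslip at a time to the chamber and wash the drug out with warm recording solution. Firing rate, diastolic potential and action potential amplitude after this kind of culture are similar to those of fresh cells, so our normal recording settings will do. For each marked cell, I'll record a steady baseline, apply acetylcholine until the rate settles, and then rinse and record the recovery.

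For the analysis, I'll count action potentials over equal windows before and during the application. The percentage drop is 100 × (baseline rate − rate in acetylcholine) / baseline rate. I'll note which mouse each cell came from, so that I don't treat cells from one animal as independent animals.

The plan needs no changes. I'll order the laminin and book the rig for Wednesday morning.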